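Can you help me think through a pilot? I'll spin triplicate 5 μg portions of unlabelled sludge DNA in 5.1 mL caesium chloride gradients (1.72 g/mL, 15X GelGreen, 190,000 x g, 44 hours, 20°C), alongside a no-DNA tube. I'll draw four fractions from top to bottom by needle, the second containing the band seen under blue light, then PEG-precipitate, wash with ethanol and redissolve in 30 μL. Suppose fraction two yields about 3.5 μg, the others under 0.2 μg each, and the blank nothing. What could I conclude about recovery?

The obvious reading is that you recover about 70% of the input, 3.5 of 5 μg, in the band fraction, at roughly 117 ng/μL. The other three fractions total under 0.6 μg, so fraction two holds more than about 85% of everything recovered.

That reading would be in trouble if the visible band did not mark the bulk of the DNA, or if the needle stirred the layers enough to spread it around. Either would put substantial DNA in the other fractions, though, and you measured all of them and found very little. Even if all of the missing 0.9 to 1.5 μg had been elsewhere in the gradient, fraction two would still hold most of the input. The empty blank also shows that the dye and reagents alone are not generating the yield.

So the straightforward reading holds. The band marks the DNA, your needle draw captures it, and recovery through spinning, collection and cleanup is about 70%, with the shortfall consistent with ordinary precipitation and handling losses.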